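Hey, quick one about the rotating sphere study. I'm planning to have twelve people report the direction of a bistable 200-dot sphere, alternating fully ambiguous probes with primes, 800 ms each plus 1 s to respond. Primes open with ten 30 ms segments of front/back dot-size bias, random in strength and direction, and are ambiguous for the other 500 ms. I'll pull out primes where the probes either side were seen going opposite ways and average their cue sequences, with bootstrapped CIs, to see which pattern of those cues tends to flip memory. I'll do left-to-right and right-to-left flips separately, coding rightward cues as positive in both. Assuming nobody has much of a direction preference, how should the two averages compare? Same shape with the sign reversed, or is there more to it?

I find it easiest to imagine reflecting the whole experiment in a mirror. Every rightward cue becomes an equally strong leftward cue, and every left-to-right flip becomes a right-to-left flip. If your cues are drawn symmetrically around zero and observers have no direction preference, the reflected experiment is just as probable as the original. Each flip-producing sequence therefore has an equally likely negative that produces the opposite flip.

Could adaptation or nonlinear integration spoil that? A strong cue might capture perception while also adapting the mechanism that supports it, and early segments may count more than late ones. These effects could substantially shape the time course, even giving it lobes of opposite sign. But they would have to work differently for leftward and rightward rotation to break the symmetry, and you have assumed little such preference.

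I also wonder about flips that happen spontaneously or through mistaken key presses. With only 300 ms of cues followed by ambiguity, some selected primes will have had nothing to do with the change. Those add sequences averaging about zero, shrinking both curves. The shrinkage could be appreciable, but should be similar in both sets. Selecting on the preceding probe adds no hidden offset either, provided each prime's cues are drawn independently of what came before.

So I would expect the same shape and size with the sign reversed, within sampling noise. Most likely the left-to-right average will be positive overall and the right-to-left average negative, with the influential segments at the same times, although symmetry alone does not say which segments those will be. I would check that the sum of the two curves is near zero, bootstrapping over participants, then negate the right-to-left sequences and pool them as evidence favouring the new direction.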